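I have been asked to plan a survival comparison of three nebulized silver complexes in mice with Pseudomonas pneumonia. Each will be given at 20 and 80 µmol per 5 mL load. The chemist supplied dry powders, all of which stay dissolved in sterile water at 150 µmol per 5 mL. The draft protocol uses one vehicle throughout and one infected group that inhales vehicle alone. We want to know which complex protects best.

I should keep the draft as it is, with sterile water as the common vehicle and one concurrent infected sham.

A shared vehicle would worry me if a poorly soluble candidate had pushed every group into 10% DMSO. Limited evidence suggests that this solvent can remove most of a silver complex's high-dose benefit, and subtracting a sham cannot correct an effect that changes with dose. In that case I would leave the soluble compounds in water, run a sham for each vehicle, and add DMSO versions only to compare across vehicles.

Here, though, all three powders dissolve in water well above our top load of 80 µmol. No mouse will inhale DMSO, so extra solvent arms would spend animals without answering anything we need to know.

I will randomize the mice among six treatment arms and the sham, adding about 1 mM phosphate buffer if the drug-free water needs ions to nebulize. Each benefit is treated survival minus sham survival. I can then compare the complexes directly at each dose, with confidence intervals.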